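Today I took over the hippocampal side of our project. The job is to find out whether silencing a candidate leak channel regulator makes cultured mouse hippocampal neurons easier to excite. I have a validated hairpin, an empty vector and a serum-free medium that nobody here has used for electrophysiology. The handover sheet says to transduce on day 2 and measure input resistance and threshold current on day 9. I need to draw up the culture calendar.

I will set the recording dates by when the controls become electrically stable, and treat day 9 as untested. In mouse cerebellar granule cultures, cells are still changing at days 8–10, and DPP6 knockdown affects resting conductance far more after about two weeks. If my target behaves similarly, an early comparison could miss it, even with empty-vector cells of exactly the same age. Matching ages cancels drift but cannot bring forward an effect that develops later.

The granule cell window of days 14–18 is only a starting guess. Its support is qualitative, and my cells, medium and target all differ. I will therefore sample both groups around days 10, 14 and 18, and go later if needed. I want controls that give strong trains of spikes with no sodium channel blocker present, and whose resting potential and input resistance have flattened out.

Then I will lock the window and count back to the feeds and dissections, allowing spare coverslips. Within it I will alternate groups and collect threshold current, resting potential, capacitance and G = ΔI/ΔV near rest.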